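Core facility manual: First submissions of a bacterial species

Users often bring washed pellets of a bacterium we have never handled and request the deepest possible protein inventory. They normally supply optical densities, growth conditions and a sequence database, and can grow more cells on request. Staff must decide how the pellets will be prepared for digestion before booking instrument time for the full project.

Benchmark lysis against bead-beating by peptide counts in every unfamiliar species.

1. Process a single culture both by bead-beating and with neat trifluoroacetic acid (55 °C, five minutes), in triplicate, because success elsewhere may not transfer. *Staphylococcus aureus* can lose over half its identifications with acid, though strain variation is poorly known.
2. Run equal peptide quantities identically, without match-between-runs, so that gaps stay visible.
3. Approve acid only when counts are close. Never approve it on complete killing or ordinary protein recovery, as a poor preparation can pass both.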